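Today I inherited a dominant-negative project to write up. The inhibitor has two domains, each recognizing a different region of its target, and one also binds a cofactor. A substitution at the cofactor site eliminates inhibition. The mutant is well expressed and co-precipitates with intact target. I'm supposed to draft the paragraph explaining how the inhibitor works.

What does that band actually tell me? At least one target contact survives. The other could be gone, and it could be the one responsible for inhibition.

Above all, I need wild type and mutant compared on targets missing each region in turn, with intact target alongside. I'll use the inhibitor construct from the functional assay, since selectivity can change between fragments. If wild type binds a shortened target and the mutant doesn't, I have two defects to account for.

Then I'll disable each contact to see which one inhibition needs, and check whether inhibition follows cofactor binding across truncations. I'll also see whether a still-functional target lacking the suspected region escapes, and whether an unrelated process using that cofactor is spared.

I can credit the cofactor only if each contact holds by itself. If one fails, I'll say that either or both lost interactions may be required, remembering that undetectable binding may just be weak. Today's draft will read, "Inhibition depends on this residue, and the mechanism remains open."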